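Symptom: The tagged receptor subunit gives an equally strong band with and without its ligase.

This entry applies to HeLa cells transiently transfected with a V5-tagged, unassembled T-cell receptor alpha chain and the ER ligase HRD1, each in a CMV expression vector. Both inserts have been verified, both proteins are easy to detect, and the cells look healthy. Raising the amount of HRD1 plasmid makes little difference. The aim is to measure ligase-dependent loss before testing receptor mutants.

Switch the receptor chain to a weaker promoter, such as SFFV U3, and establish its dose before changing HRD1 again. CMV can probably supply more substrate than the endogenous degradation pathway can process, however much ligase is present. Using less CMV plasmid sometimes helps, but individual cells may still overproduce it.

1. In six-well plates, test 50 to 500 ng of the new construct per well at constant total DNA. Select the smallest amount that quantifies reliably.
2. Next, titrate CMV-driven HRD1. Avoid a large excess, which can destroy normally resistant mutants.
3. Calculate fraction remaining as (receptor with HRD1 / receptor without) / (control with HRD1 / control without). Use an unrelated V5-tagged control in the matching vector.
4. Compare neighboring substrate doses, and work where reducing expression stops reducing this fraction.
5. Verify turnover by chase, including a substrate known to respond.

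Support for this remedy is qualitative and limited to one effector and substrate family in HeLa. A CMV construct that shows degradation and passes step 4 can be retained.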